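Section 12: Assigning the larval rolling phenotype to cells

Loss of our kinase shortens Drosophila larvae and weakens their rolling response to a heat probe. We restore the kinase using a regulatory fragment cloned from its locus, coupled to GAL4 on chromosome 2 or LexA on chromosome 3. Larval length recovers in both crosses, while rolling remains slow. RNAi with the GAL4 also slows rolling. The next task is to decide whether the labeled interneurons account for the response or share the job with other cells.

1. Establish whether the constructs slow rolling on their own. Probe kinase-normal larvae bearing each driver, without cDNA or RNAi, against driver-free larvae of the same background. Match the dosage used for rescue. The cloned DNA may disturb rolling even though length recovers fully.

2. Count the two failed rescues as one observation, since their common fragment can carry a defect to any chromosome. If both drivers are slow alone, rescue has been understated and the RNAi effect overstated.

3. In that event, replace them with a sparse driver from a different gene. Confirm normal rolling with it alone and overlap with an endogenous kinase reporter in the interneurons, so that its results can be interpreted.

4. Rerun the same cDNA and RNAi with no copy of the cloned fragment, including in GAL80 or split constructs. Complete recovery and an RNAi defect support action in the replacement driver's cells without invoking others.

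5. Record any interference without assigning a mechanism. Competition for transcription factors is possible but untested. If step 1 shows no defect, pursue missed cells, expression level, timing, isoform or background.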